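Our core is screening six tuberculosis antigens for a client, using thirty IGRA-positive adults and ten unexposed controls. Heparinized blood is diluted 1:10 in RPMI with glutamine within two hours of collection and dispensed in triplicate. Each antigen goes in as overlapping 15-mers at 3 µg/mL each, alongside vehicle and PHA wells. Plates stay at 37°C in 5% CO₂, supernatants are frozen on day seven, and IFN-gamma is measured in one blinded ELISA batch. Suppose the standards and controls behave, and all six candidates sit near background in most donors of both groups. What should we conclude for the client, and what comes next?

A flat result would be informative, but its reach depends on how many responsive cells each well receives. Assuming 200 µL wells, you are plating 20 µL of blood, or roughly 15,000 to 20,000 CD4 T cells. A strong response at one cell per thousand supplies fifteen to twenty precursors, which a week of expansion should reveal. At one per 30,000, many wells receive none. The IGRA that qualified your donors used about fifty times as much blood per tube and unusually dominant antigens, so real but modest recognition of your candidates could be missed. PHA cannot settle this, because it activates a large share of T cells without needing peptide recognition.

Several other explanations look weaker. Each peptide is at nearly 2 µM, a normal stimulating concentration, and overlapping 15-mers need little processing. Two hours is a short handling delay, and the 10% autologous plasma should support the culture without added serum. That plasma also contains peptidases, however, and the concentration I calculated applies only at setup. What will be left to stimulate the cells on day three or five? With so few precursors, the signal relies on days of expansion, and short peptides may disappear too early to sustain it. Even strong antigens could then look negative, and PHA would not warn us. Degradation is unproven here, and results with week-long peptide cultures vary between laboratories, so we should test the format directly.

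I would report that recognition remains undetermined and retain all six candidates. Next, retest their pools by overnight ELISpot at 250,000 PBMCs per well, which addresses both scarce cells and prolonged plasma exposure. In a subset of positive and unexposed donors, also run ESAT-6/CFP-10 as peptides and as low-endotoxin protein, both overnight and in the seven-day culture. Peptides that fail only in the long culture, where protein succeeds, would point to a format artifact and make the original negatives uninformative.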